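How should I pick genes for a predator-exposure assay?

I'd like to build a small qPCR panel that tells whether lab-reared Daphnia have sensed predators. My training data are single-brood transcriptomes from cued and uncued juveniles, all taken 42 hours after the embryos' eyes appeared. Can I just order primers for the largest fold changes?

Best answer: Hold off, or you might build a molt detector. Even tightly timed broods can straddle the transition into premolt, unevenly between groups, and that can swamp the predator signal.

Your clone may behave differently, so check whether your PCA clusters differ in kkv and nvd1, where high levels mean premolt. If they do, contrast cued and uncued replicates inside the same cluster. Summarize both markers' variance-stabilized counts by their first principal component, and include it as a covariate, provided the groups overlap on it. Buy primers for genes whose cue effect survives.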